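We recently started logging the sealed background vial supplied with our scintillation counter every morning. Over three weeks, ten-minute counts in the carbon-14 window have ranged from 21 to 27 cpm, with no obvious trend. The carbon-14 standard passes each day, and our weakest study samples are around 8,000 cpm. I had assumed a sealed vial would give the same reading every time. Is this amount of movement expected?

Yes, that movement is expected, and your counter sounds fine. Sealing the vial keeps its contents constant, but background events from cosmic rays and natural radioactivity arrive randomly.

At about 24 cpm, a ten-minute count collects 240 events. The standard deviation is the square root of that, about 15.5 counts or 1.5 cpm, so roughly 95% of readings should fall between 21 and 27 cpm, just as yours do. Against an 8,000 cpm sample, a 3 cpm shift is less than 0.04%.

Keep logging, and use your mean with action limits of about 19 and 29 cpm. Recount anything outside those, and investigate only if it repeats or you see a sustained shift.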